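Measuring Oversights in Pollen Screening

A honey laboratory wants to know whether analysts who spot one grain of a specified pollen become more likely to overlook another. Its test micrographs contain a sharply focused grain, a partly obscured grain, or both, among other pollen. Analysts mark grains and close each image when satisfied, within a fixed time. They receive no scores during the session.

The briefing should state that an image may contain no grains of that type, one or two. Include some negative images and allow closing without a mark. Announcing that every image is positive makes analysts persist until their first find but gives them no extra reason to seek a second. Single-grain accuracy rises while two-grain accuracy stays about level, exaggerating the apparent cost of a first find.

Prepare two controls from each two-grain image by replacing either grain with other pollen, and distribute the versions across blocks. For each analyst, calculate:

Subsequent search miss effect = P(sharp grain found alone) × P(obscured grain found alone) − P(both found when paired).

Evidence for the wording effect comes from limited laboratory work, so pilot the task with analysts. Compare total viewing times for single-grain hits and misses, counting timeouts at the limit. Misses that crowd the deadline suggest that the briefing or software discourages negative answers.

Report the exact briefing and each accuracy. Guarantee a grain only when the real screening job does, and restrict the conclusion to that job.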